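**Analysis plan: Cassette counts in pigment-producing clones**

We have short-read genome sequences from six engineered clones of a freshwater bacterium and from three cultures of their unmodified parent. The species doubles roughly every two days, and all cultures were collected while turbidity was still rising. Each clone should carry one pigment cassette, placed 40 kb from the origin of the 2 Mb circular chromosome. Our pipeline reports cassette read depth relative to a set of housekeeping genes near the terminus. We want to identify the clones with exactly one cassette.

The primary estimate will be cassette depth divided by the depth of adjacent chromosomal sequence. We will replace the pipeline's denominator because sequencing counts DNA molecules, and replicating cells contain more origin DNA than terminus DNA.

In steady growth, that excess is 2^[(C/τ)Δx], where C is replication time, τ is doubling time, and Δx is the reference's fractional distance from the origin minus the cassette's. A two-day doubling time offers no assurance, since replication may be slow too. One cassette could plausibly read about 1.5. We will not estimate C from another species' fork speed.

1. We will map reads to the parent genome plus the cassette and vector backbone, masking repeats and sequences shared between them.
2. We will choose single-copy windows within about 10 kb of the insertion, outside the homology arms and absent from the vector. Their GC content should resemble the cassette's, because composition also affects depth.
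3. For each clone, we will divide mean cassette depth by mean depth in those windows. This is the reported copy number.
4. In each parent culture, we will divide depth at the native insertion site by depth in the same windows. These replicates will define the single-copy baseline and its scatter.
5. We will calculate neighbor/terminus depth in every library, including the parents. Any cassette/terminus value will be divided by the figure from its own library, because bias may vary between harvests.
6. We will accept clones whose local ratio matches the baseline and whose reads support both expected junctions. Reproducibly higher ratios will prompt a search for backbone reads and additional junctions.

Evidence on the size of this effect in slow growers is limited. We will therefore plot parent depth along the chromosome, where a smooth decline from origin to terminus would support replication as the cause.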